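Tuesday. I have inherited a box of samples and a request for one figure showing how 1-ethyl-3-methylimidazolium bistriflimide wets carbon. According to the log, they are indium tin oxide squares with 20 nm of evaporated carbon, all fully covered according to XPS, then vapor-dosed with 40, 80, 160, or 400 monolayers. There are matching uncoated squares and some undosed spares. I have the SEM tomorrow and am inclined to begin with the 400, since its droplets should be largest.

But what are those droplets standing on? The XPS predates the liquid, which can peel back carbon this thin by around 200 monolayers. That makes the 400 my worst candidate, and I can't assume the 160 is safe. I'll first examine the spaces between droplets at 50,000× on every square, using the spares to recognize oxide grains and pulled-back carbon. Anything suspicious goes to AFM to look for a 20 nm step. My figure will pair coated and uncoated squares at a dose the carbon survived, perhaps 80 if the images agree.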